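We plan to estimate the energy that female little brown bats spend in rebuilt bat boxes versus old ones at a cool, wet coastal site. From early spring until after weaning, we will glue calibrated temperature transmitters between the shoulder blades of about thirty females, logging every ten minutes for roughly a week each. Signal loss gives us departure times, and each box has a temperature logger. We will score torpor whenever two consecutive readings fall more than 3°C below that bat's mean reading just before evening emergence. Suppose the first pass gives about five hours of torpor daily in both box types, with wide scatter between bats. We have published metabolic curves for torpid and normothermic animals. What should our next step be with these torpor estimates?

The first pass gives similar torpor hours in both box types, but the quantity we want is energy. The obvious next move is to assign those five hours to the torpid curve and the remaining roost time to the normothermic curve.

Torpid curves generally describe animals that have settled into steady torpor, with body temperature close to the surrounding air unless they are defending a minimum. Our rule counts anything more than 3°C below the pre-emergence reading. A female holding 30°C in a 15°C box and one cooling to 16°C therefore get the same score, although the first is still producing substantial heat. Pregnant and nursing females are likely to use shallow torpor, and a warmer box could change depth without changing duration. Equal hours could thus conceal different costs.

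Before refining those costs, I should ask whether the rule finds the torpor at all. Flight needs warm muscles, but we measure the skin of the back, in cool air, up to ten minutes before departure. That reading need not be warm. If it is low, the cutoff drops with it and long cold stretches pass as normothermia. The error could also differ between box types if one is colder at dusk.

Nothing in the five-hour average reveals whether this has happened. It has been found in cool conditions, on limited evidence so far, and could not be calculated from our design, that skin can remain cold right through to emergence. Looking at each bat's reference value will quickly show whether ours are affected. The mode would be no remedy, since a mostly torpid bat's commonest reading is cold too.

Our next step should be to check and rebuild the references, holding back the energy budgets until then. We should rescore from each female's 80th percentile over her whole week, minus 3°C, and verify on her trace that the percentile sits on a warm plateau. Bats without one should be flagged as giving minimum durations only. I am fairly sure torpor hours will rise, but cannot yet say which boxes are cheaper.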